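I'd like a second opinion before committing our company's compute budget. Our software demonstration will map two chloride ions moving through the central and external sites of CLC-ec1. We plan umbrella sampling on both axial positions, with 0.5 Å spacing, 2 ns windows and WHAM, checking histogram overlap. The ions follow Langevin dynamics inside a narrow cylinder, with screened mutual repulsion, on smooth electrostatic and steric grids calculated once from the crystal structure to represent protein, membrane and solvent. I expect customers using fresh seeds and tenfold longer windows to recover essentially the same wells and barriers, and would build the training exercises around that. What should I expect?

My first concern with CLC-ec1 is what the chlorides do to their surroundings. In an atomistic simulation they can shift the gating glutamate, draw in water and rearrange coordinating side chains, so a window can drift long after its histogram looks respectable. But your grids are calculated once. The ions cannot alter them, and those slow responses have no way to appear in a longer run.

That leaves their effect on each other. Repulsion couples their positions, but you bias both axial coordinates, so that coupling is sampled directly. They may be unable to pass in the cylinder, but swapping identical ions gives the same physical state, and a consistent ordering loses nothing.

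Could anything slow remain in the sideways motion? Chloride in water diffuses at about 200 square ångströms per nanosecond. Even at a tenth of that, it would cross a cylinder a few ångströms wide many times in 2 ns. Separate off-axis pockets could trap it, although smooth grids and narrow confinement make that unlikely. The 0.5 Å spacing is reasonable with ordinary spring constants, and your overlap check should expose gaps on steep slopes.

I therefore expect, with high confidence, that fresh seeds and tenfold longer windows will recover essentially the same wells and barriers, with statistical noise about threefold smaller. Those features belong to your fixed model and need not match the real transporter's energetics, but reproducibility is what the exercises require. Commit the budget and build them as planned.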